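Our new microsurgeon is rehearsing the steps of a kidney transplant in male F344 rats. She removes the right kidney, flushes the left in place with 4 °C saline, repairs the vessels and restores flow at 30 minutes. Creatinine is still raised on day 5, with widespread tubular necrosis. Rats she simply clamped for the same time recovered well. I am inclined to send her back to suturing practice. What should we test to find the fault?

Blaming her suturing now could condemn good surgery and leave the real cause in the syringe. Thirty minutes of warm clamping is mild, and a cold saline flush can itself deepen and prolong the injury. Switching to 15 °C saline is unlikely to help. Histidine-tryptophan-ketoglutarate (HTK) preservation solution causes less injury, particularly at 4 °C.

Have her perform identical operations with 4 °C saline or 4 °C HTK, randomized and with the syringes coded. Include shams, clamp-only rats, and rats with vessel incision and repair but no flush. Keep every ischemic period at 30 minutes.

Measure creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis blind, concentrating on days 3 and 5, when clamp-only kidneys should be healing.

If HTK animals fare better than saline animals, the fluid is contributing, and you should switch. If repair without flushing is much worse than clamping, examine the surgery too. Both can be true. The evidence for this saline effect is limited and other laboratories report mixed results, so let this comparison decide.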